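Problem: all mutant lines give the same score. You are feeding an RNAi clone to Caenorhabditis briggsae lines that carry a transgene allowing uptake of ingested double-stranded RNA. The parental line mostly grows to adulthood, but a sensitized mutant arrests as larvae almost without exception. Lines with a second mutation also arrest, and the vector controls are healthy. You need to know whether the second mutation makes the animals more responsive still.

Remedy: weaken the food slightly. Blend density-matched RNAi and empty-vector cultures to 100%, 85%, 75%, 67% and 50% RNAi by volume. Compare lines on the strongest blend that arrests roughly 5–20% of the sensitized mutant, since a low baseline leaves room for an increase. A clone that spares the parent may barely push the mutant past its arrest threshold, so halving the dose can skip the whole transition. This range rests on thin evidence from C. elegans, so check it in your species, going below 50% only if arrest stays high.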